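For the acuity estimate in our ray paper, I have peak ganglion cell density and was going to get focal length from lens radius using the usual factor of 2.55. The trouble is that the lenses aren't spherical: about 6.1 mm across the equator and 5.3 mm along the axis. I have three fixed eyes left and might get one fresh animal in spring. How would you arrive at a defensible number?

I would use the axial radius for a provisional estimate and report a range. Multiplying 2.65 mm by 2.55 gives a focal length of 6.8 mm, while the equatorial radius gives 7.8 mm, raising acuity by 15%. Matthiessen's ratio assumes a spherical lens, and a flattened lens will probably focus longer than its axial radius predicts, so treat 6.8 mm as conservative and the pair as a sensitivity analysis.

What you really need is posterior nodal distance, which your fixed eyes can help constrain. Measure them intact, then freeze and section two through the optical axis, photographing the block face with a scale. The distance from lens centre to the photoreceptor layer, towards the region of peak density, is a reasonable approximation because the cornea contributes little power underwater. Keep the third in reserve, and reject any eye with a collapsed globe or displaced lens. If the measurements agree, use their mean as your main value, stating that it comes from fixed tissue.

Should the fresh animal arrive, suspend one lens in elasmobranch saline and pass fine laser beams through it parallel to its axis. A trace of milk makes them visible. Measure from lens centre to focus, divide by axial radius, and apply that ratio to your other specimens. Measure the fellow eye before and after fixation to estimate shrinkage. Fixed lenses are unsuitable for this optical measurement, but I would not delay the paper for it unless your conclusion depends on a 15% difference.

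For acuity, retinal distance per degree is focal length multiplied by π/180, or 0.118 to 0.136 mm here. Multiply that by the hexagonal Nyquist frequency, which is 0.537 times the square root of density in cells per square millimetre. Keep density and distance on the same shrinkage basis, say whether displaced amacrine cells were excluded, and present the result as an anatomical upper limit in cycles per degree.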